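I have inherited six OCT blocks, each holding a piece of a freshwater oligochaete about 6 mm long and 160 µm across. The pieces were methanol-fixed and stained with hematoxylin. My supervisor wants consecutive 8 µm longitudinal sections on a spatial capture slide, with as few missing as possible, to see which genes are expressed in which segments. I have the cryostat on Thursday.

My first thought is to mount each block and align its face, but that assumes the worm froze parallel to the mold bottom. How much error can I afford? The number of full-length sections is about (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t. That gives me 20 at best, about seven at 1°, and none at 1.5°. I cannot judge such angles through frozen OCT, and capping the block would leave the worm as it lies.

I therefore need to make the cutting plane first and put the worm on it.

1. I will freeze plain OCT on the chuck and cut until I have an unbroken flat area larger than the piece.
2. I will lock the head angle and mark the chuck's rotation. If either changes, I lose my plane.
3. Following the stain, I will dig out the piece while keeping it cold, and remove all the old OCT I can so that nothing props up one end.
4. I will rest it on the bed with contact all along, softening a bowed piece just enough to settle.
5. I will cover it with a little chilled OCT and freeze it straight away, keeping the bed solid.
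6. I will retract the head, return the chuck to its mark, wait for the temperature to equilibrate, and advance at 8 µm, saving everything from the first trace.

The two ends ought to show up almost together. A short profile that moves between sections would mean tilt, and separate islands would suggest a bow. Sections can share a capture area, provided their OCT does not overlap and impair attachment.

There is little evidence on what the extra handling does to RNA. Before Thursday, I will rehearse on spares and compare RNA integrity with and without the transfer, pooling two or three pieces per extraction.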